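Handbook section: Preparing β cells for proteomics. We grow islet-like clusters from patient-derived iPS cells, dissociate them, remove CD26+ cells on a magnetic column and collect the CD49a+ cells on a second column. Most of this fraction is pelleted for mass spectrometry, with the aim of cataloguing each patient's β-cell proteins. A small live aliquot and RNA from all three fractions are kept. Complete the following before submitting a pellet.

1. Plate the aliquot sparsely and stain for insulin and somatostatin, with DAPI. Somatostatin is the essential partner because δ cells can be captured alongside β cells, sometimes making up around a sixth of the fraction. Glucagon, NKX6.1 or SLC18A1 would leave them unidentified. Sparse plating keeps neighbors from looking double-positive.
2. Score several hundred cells as insulin-only, somatostatin-only, both or neither, and divide by all nuclei. The first two proportions estimate β purity and δ carryover. Labs report mixed results, so measure this for every line and preparation.
3. Run INS, GCG and SST qPCR on the CD26+, CD49a+ and flow-through RNA. An SST peak in the CD49a+ fraction supports co-purification, which high INS cannot exclude.
4. If many cells lack both hormones or GCG stays high, stain another aliquot for SLC18A1 and glucagon, since enterochromaffin or α cells may remain.
5. Label pellets with substantial carryover "β-enriched with δ cells," because lysis pools their proteins. Before calling an important protein a β-cell product, co-stain it with insulin and with somatostatin.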